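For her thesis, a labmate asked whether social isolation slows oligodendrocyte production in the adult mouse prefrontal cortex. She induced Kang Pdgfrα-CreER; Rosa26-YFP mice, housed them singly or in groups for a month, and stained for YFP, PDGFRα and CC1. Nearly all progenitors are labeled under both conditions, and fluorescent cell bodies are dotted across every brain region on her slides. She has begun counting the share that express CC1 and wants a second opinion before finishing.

She should finish the counts as planned. Brain-wide fluorescence with the Kang driver would be worrying if the reporter were Tau-mGFP, because some evidence suggests that this combination gives diffuse labeling in which lineage cells cannot be identified. That situation calls for tracing with Rivers Pdgfrα-CreERT2 and confirming with EdU in Kang animals.

Her reporter is Rosa26-YFP, with which Kang labels the intended lineage specifically. Oligodendrocyte progenitors live throughout the brain, and this driver reaches roughly nine in ten of them, so distinct labeled cells in every region are expected. A weaker driver would only give her fewer cells to count.

She should keep the slides coded, sample matched prefrontal fields, and divide the number of cells positive for both YFP and CC1 by the total positive for YFP in each animal. She should also report densities and the labeled fraction of progenitors, and account for shared cages in the statistics. A lower share and density of labeled CC1-positive cells after isolation can then be read as reduced addition of new oligodendrocytes.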